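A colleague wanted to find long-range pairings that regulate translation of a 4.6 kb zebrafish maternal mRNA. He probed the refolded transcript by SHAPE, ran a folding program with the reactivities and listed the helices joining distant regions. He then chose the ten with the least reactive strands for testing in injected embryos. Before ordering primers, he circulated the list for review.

Add a fold without SHAPE data, and reserve tests for its candidates even if their strands are reactive or have local partners. The present list reflects the dominant conformation after refolding. A pairing that forms transiently, or needs embryonic proteins, may be open or paired elsewhere in that sample.

The program adds m × ln(reactivity + 1) + b to the pairing energy. With m = 2.6 and b = −0.8 kcal/mol, reactivities above roughly 0.36 count against pairing. Suboptimal sampling and small shifts in m or b may not overcome this, and probing the same preparation again cannot exclude the contact.

The selection should be redone as follows.

1. Run both folds on the entire sequence without a maximum pairing distance. Force only independently verified structures, and sample suboptimal structures in each run.
2. Pool the long-range helices and label them shared, SHAPE-only or thermodynamics-only. Substantial disagreement is normal.
3. Rank by pairing probability inside each class, since an average would bury candidates unique to one run. Choose about four shared helices and three from each other class. SHAPE-only helices keep their places because the data can also reveal real structure.
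4. Look for complementary segments that the SHAPE model brings close without pairing them to each other. Measure closeness by counting the base pairs crossed between them, and treat it only as a hint.
5. Make both single mutants and the compensatory double, expressing activities as fractions of wild type. Independent defects predict a double equal to the product of the singles. Activity clearly above that product and both singles supports pairing, even with partial rescue. Retest weak effects under limiting or competitive conditions.

This approach has narrow support and no known false-positive rate. The allocation and proximity hint are untested, so he should record rescue by class. Pairings absent from both folds remain possible, particularly pseudoknots, which standard folding excludes.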